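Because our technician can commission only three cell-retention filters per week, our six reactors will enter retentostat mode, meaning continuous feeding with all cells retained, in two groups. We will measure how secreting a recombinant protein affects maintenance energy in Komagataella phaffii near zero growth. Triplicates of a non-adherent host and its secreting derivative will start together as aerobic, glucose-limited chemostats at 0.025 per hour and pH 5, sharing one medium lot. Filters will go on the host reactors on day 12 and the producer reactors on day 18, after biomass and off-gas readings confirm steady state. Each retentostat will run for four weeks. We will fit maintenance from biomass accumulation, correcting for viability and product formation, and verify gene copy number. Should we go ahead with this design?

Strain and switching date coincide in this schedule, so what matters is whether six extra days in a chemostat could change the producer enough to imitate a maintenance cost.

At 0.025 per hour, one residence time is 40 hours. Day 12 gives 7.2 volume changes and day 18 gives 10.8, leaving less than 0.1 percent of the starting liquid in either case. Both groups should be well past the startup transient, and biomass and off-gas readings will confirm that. Does being steady make them interchangeable, though? Volume changes measure replacement of liquid, and flat readings show stable growth at the current supply. The experiment measures something else, namely how cells cope as their share of glucose dwindles. Two cultures could agree now and diverge then, and with no late host or early producer, such a divergence would be assigned to the protein.

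The design exposes that possibility without telling me its direction or size. For those I must rely on what has been found experimentally: K. phaffii held longer at this low rate can go on to need markedly more maintenance glucose and lose more viability. Little evidence underlies this, and no safe cutoff is established. Taking a single strain into retention at both ages would test it locally.

My advice is to stagger the inoculations by six days, giving all six reactors about twelve days of chemostat growth, with steady state verified before each filter goes on. This fits the technician's limit, and I am confident that it makes the strain comparison more trustworthy.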